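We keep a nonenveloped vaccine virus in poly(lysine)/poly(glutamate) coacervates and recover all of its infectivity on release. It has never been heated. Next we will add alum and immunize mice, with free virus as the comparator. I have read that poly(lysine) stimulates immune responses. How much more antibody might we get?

Expect less IgG. The polypeptides that accompany your virus probably interfere, possibly by masking epitopes or competing for alum, and an infectivity assay can miss both effects. The evidence is slim, so measure the size yourself. At equal antigen and alum doses, compare recovered virus with free virus in buffer, in release solution, and in release solution plus polypeptides. Include a polypeptide-only control. Calculate the recovered-to-free ratio of geometric mean IgG titers, and accept the formulation only if its lower confidence bound exceeds your prespecified margin.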